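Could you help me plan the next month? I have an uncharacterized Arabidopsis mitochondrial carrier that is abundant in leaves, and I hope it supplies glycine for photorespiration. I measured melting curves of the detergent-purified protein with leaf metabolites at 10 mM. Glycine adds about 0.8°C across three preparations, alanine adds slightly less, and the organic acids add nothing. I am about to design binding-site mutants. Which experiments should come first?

Test glycine and alanine on carriers with known, unrelated substrates before you design any mutants. These two amino acids can nonspecifically stabilize detergent-purified carriers by about half a degree to a degree at your concentration. Your repeats show that the shift exists, but neither they, the resemblance between the hits nor the inactive organic acids establish recognition.

1. Obtain phosphate, ADP/ATP and dicarboxylate carriers, matching your buffer, detergent and lipid as closely as you can.
2. Melt all four proteins without additive and with each amino acid at 10 and 50 mM, using independent preparations to estimate error.
3. Subtract each protein's own untreated Tm, then compare proteins at each dose. A larger shift at 50 mM settles nothing alone, since background stabilization can grow too.
4. If glycine leaves the others within error, or shifts yours far more, proceed to liposome uptake. If all respond alike, screen more metabolites.

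Some carriers do transport glycine, so your idea remains possible. The background is known from only a few carriers, and these controls will measure it under your conditions.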